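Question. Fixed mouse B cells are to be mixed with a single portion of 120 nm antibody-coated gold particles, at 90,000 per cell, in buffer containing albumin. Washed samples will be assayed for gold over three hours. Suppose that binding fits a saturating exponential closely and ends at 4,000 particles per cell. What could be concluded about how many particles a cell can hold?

Model answer. Internalisation might be thought to inflate the count, but fixed cells do not endocytose.

The weaker point is that a limit is being assigned to one partner while the other is never renewed. A reagent made of unequal individuals can be plentiful by count and scarce in members that react well. When those are consumed, the curve flattens just as it would on a filled surface, and a good fit cannot distinguish the two.

Each gold particle may differ in how many antibodies it bears and which way they face. If the best ones run out, 4,000 will understate capacity. All that can be concluded is that the cells hold at least that many, assuming that the binding is specific.

With antibody-coated magnetic nanobeads on human blood cells, one incubation can stall at about half of capacity with roughly 95% of the beads unbound, possibly for this reason. For gold on mouse cells this is a suspicion, which should be tested by renewing the particles. Pellet the cells gently, discard the supernatant and add a fresh portion, taking parallel samples through one to five rounds. Treat antigen-negative cells alike to measure accumulating background, and include one incubation matched for total dose and time. If fresh particles add nothing, 4,000 stands. Otherwise, report capacity where specific loading stops rising.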